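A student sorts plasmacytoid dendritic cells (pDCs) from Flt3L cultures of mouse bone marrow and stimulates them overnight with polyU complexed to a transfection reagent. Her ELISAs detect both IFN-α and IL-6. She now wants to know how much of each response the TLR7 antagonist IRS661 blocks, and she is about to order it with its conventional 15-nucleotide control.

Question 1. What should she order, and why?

She should order IRS661 with a scramble of it: a fully phosphorothioated 20-mer of identical base composition, lacking the 5′ inhibitory motif, CpG dinucleotides and guanine runs. At 1 µM, the conventional 15-mer can induce IL-6 and IFN-α by itself and raise polyU-driven IL-6, exaggerating the antagonist's effect. Agonist-driven IFN-α may barely move, hiding the problem.

Question 2. How does she know that the replacement is inert?

She must test it, because the evidence on both controls is limited. She runs vehicle, 1 µM scramble and 1 µM IRS661 in medium alone, transfection reagent alone and complexed polyU, measuring both cytokines throughout. Across independent cultures, the scramble must stay at baseline without polyU and match vehicle with it. She replaces it if it stimulates and titrates it down if it inhibits, keeping the oligos equimolar.

Question 3. How should she calculate inhibition?

She subtracts the unstimulated vehicle baseline from each response and computes 1 − (IRS661 / vehicle). She then substitutes the scramble as the reference. Disagreement means that the control is influencing her conclusion.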